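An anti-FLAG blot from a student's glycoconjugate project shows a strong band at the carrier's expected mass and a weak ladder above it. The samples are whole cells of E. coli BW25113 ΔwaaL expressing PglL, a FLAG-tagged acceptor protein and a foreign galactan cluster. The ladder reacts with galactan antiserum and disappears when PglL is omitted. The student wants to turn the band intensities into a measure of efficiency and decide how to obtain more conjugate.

Each carrier molecule either stays bare or receives a chain. Chains vary in length, so the product spreads into a ladder. Every molecule has one tag, so unsaturated, background-corrected signals estimate conversion as G/(G+U), with G the entire ladder and U the bare band.

G depends on lipid-linked glycan reaching PglL. Deleting waaL stops diversion into lipopolysaccharide, but leaves the upstream machinery untouched. K-12 retains O-antigen enzymes even though its disrupted wbbL prevents a finished polymer. These can depress conversion, possibly by consuming precursors or disturbing intermediates, although neither explanation is proven.

They matter only in some systems, so measurement comes first. If the fraction is low, delete wbbH through wbbL before tuning induction, preserving wecA and anything else the pathway needs. A responsive system can go from mostly bare to mostly modified carrier. Hold plasmids and induction constant across both hosts to isolate the effect.

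The ratio also rises when U merely shrinks. Therefore, confirm any gain as purified conjugate sugar per litre. If conversion remains low, investigate glycan supply and expression balance.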